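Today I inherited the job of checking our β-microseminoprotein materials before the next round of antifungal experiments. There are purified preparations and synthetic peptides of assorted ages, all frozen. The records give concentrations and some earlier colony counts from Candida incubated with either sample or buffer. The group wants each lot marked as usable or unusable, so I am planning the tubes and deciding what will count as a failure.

What would a full plate tell me? The sample might be ruined, or it might be intact with calcium bound to it. Acidic buffer without added calcium won't separate those possibilities, because the inhibitor can arrive with the sample. I therefore need to give every lot a chance with EDTA before I fail it.

First, I'll put about 10,000 Candida albicans cells per tube in low-salt buffer at pH 4, keeping volume and pH equal throughout.

Second, I'll replicate four conditions: buffer only, EDTA only, sample only, and sample premixed with equimolar EDTA, starting at 25 µM of each. All lots can share the first two. For each sequence, I'll also run known active material with EDTA to show that the dose and timing work.

Third, I'll incubate for four hours at 37°C and plate. Anything shorter would need validating.

Fourth, I'll work out 100 × (1 − treated colonies / control colonies) twice. Sample against buffer gives percent killing as stored. Sample with EDTA against EDTA only gives recoverable killing, allowing for harm from the chelator. Fresh material of the same sequence sets my pass mark, since fragments aren't equally potent.

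Fifth, I'll keep whatever passes either way and flag the lots that depend on EDTA. Failures get a twofold molar excess, with a matching control. I'll discard only repeated failures from runs in which the positive control kills and EDTA alone doesn't.

Finally, I'll check rescues by adding 0.5 mM calcium chloride to one mixture and 0.5 mM magnesium chloride to another. Killing should vanish only with calcium, although variants with substituted acidic residues may resist it at pH 4.

I shouldn't promise full recovery. The evidence after storage is qualitative, trace calcium is an inference, and degraded peptide will stay dead. Anyone whose experiment cannot tolerate a chelator must go by my sample-only result.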